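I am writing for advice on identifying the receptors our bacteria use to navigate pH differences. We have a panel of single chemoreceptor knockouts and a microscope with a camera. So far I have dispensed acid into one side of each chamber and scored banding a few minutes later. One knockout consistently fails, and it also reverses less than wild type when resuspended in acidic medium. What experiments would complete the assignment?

Banding data arise from two overlapping events: acid forms a gradient, and it spreads until the background may be acidic too. Your knockout could be abnormal only in that background and remain fully able to escape a local source. Reversal counts in uniform medium contain no directional information. Genetic rescue, salt and added buffer would also leave the ambiguity intact.

First, measure the background shift. Multiply stock concentration by the volume added, divide by total volume, and look up that dose on titration curves for unused and spent medium.

Next comes the experiment that matters most. Put 270 µl of cells under the microscope and introduce a microinjection needle containing 25–100 mM HCl. Begin around 0.4 picoliters per minute, with pressure too low to displace cells, so the surrounding pH holds steady. Shoot at 30 frames per second, starting five seconds ahead of insertion and continuing for 10–30 seconds. Look for wild type to vacate the area in roughly ten seconds while a motile strain without chemotaxis stays dispersed.

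For analysis, subtract the background and collapse each 0.2 seconds into one image. Count the streaks, divide by their average before insertion, and multiply by 100. With a minimum of three recordings per genotype, use repeated-measures ANOVA to test the strain-by-time interaction.

Run double and higher knockouts as well as singles. Unchanged escape can hide a backup receptor, and accelerated escape points to a modulator.

Then check specificity by loading acid together with an attractant missing from your medium. Cells blind only to acid should swim to the tip, while responsive cells stop short. Compare sensitivity by diluting the acid against a fixed clearance radius, say 60 µm, bearing in mind that cells see less than you loaded. Try additional acids and concentrated buffers both above and below ambient pH, because seeking base can require different receptors.

Assign receptors from these early responses, without claiming that they detect protons directly. Your banding result may hold up, especially if bulk pH barely moved.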